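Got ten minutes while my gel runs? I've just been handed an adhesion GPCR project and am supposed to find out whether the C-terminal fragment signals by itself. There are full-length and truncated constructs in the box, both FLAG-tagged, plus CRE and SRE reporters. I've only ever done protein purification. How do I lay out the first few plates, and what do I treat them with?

You needn't add agonist, because you're testing constitutive activity and the DNA is your dose.

1. Seed about 20,000 HEK293T cells per well in white 96-well plates, three for CRE, one for SRE.
2. Next day, transfect triplicates with 0, 2, 5, 10, 25 or 50 ng of each construct, 50 ng reporter and 5 ng Renilla, equalizing DNA with empty vector.
3. Serum-starve the SRE plate overnight before reading.
4. For the last six hours, give the CRE plates 0, 5 or 50 µM forskolin (low background favors detecting Gs, high favors Gi), and spare SRE vector wells 20% serum as a positive control. Read at 48 hours.
5. Run a parallel anti-FLAG surface ELISA, provided the tags are extracellular.

A dose-dependent rise or fall against identically treated vector suggests yes. Compare with full-length at similar surface expression. Gs and Gi can cancel, so if CRE stays flat, repeat at 5 µM with overnight pertussis toxin (100 ng/mL) to block Gi. Sequence the truncation first, since missing stalk residues or an adjoining FLAG can silence the tethered agonist.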